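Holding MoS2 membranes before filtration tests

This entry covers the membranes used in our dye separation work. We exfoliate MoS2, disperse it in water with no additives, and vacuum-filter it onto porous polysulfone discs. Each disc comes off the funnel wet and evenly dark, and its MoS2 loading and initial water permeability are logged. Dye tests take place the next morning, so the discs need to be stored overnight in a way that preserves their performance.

Keep these membranes wet throughout.

1. Confirm the fabrication route in the log. Coatings made by alternately dipping a charged support in polycation and MoS2 can peel in water unless they are briefly dried first. These discs are vacuum-filtered and contain no polycation, so that treatment does not apply.
2. Move each disc straight from the test cell into deionized water. With no spacer between the sheets, water is what keeps the channels open. Drying would restack the MoS2 and lower its permeability, and soaking would not reverse the change.
3. Lay the discs face up in separate covered dishes, fully submerged. This prevents scratches and keeps the edges from drying overnight.
4. In the morning, have the cell and feed ready before lifting out a disc. Mount it promptly, since a thin film can dry while it waits on the bench.
5. Measure water permeability as volume/(area × time × pressure) once the flow is steady. Compare it with the logged value to confirm that storage has preserved the channels, and then run the dye test as usual.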